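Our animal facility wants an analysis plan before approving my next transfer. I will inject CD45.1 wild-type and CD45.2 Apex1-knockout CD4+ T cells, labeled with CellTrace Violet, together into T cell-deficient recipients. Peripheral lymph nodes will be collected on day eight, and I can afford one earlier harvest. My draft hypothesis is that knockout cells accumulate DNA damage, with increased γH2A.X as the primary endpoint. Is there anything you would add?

Keep the hypothesis, but reverse the γH2A.X prediction and make abasic sites your primary endpoint. As drafted, the plan could reject a real repair defect.

Your wild-type cells will be expanding quickly, and that alone produces strong staining through signaling at forks and breaks. The knockouts lack the enzyme that turns abasic sites into nicks, and few will be cycling vigorously. Expect them to be fainter despite their heavier lesion load, and do not count on fork collapse to make up the difference.

Put the earlier harvest on day five. Sort each genotype by dye peak and run an aldehyde-reactive probe assay, looking especially at cells with three or more divisions. Reserve some cells for cleaved caspase-3 and annexin V, both of which should rise in the knockout.

On day eight, report the knockout-to-wild-type γH2A.X ratio per recipient, predicted to fall below one. Show it overall and within matched division and DNA-content gates, beside naive and activated controls.

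Not every lab sees this pattern, so use a two-sided test and check the direction in your first cohort.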